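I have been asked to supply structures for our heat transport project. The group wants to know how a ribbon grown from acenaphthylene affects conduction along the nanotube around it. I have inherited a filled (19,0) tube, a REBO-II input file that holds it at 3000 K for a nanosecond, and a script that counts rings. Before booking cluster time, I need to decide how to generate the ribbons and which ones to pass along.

With default parameters, I expect hydrogen to stay put and prevent fusion. Making it fall off easily is tempting, but I need some on the edges to keep the strip open. Otherwise I could hand over a cage, and my ring counter would still score it well.

So I want a C–H bond of roughly 3.7–4.0 eV instead of 4.53 eV. I will edit only β in the C–H attraction B·exp(−βr), taking it from 1.4344 to 1.54 Å⁻¹ for about 3.8 eV. Released hydrogen stays in the box so it can rebind.

That setting belongs to an (18,0) tube, and mine is wider. I will therefore try 1.50 through 1.57 at intervals of 0.01, with several packings, since one increment can matter.

Alongside hexagons, I need the mean distance of guest atoms from their best-fit plane and the bound hydrogen per guest carbon. My provisional targets are 0.7 Å and 0.3. Leftover hydrogen-rich pieces mean β goes up, while bare, curling edges mean it comes down. I will label the structures as products of a tuned potential.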